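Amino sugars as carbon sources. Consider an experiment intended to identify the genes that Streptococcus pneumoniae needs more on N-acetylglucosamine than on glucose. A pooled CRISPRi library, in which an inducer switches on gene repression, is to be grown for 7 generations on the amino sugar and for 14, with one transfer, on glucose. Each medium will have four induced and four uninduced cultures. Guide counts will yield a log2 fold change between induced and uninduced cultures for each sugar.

The most valuable improvement is to give both sugars the same generations and transfers. Exponential growth predicts that twice the generations will produce twice the fold change, but in a pooled pneumococcal CRISPRi library, values from 7- and 14-generation conditions do not scale linearly. Division by generations leaves residual differences that can pass for sugar-specific requirements.

When the schedule cannot change, plot each guide's glucose value against its amino sugar value and mark guides with almost no reads. A straight line with slope near two permits division. Curvature confined to the marked guides means that their values are bounds, and the rest can be scaled.

Wider disagreement requires a control in which one medium is harvested at both durations under the same handling. If proportionality returns, suspect the medium or handling and leave the difference intact. If it does not, repeat with matched generations or try cyclic LOESS, a normalization that aligns samples along smooth curves. It presumes that most guides behave similarly in both media, so it can remove real library-wide effects.

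Begin with the following adaptation, whose accuracy remains to be demonstrated.

1. Express counts per million. Average each medium's uninduced replicates to obtain a baseline b, discarding poorly covered guides.
2. Estimate strain doublings as n = m + log2((x + 0.5)/b), where m is culture generations and x is induced abundance.
3. Put guides in the rows and all induced samples in the columns of a matrix N. Use limma's normalizeBetweenArrays(N, method="cyclicloess") to obtain corrected values n*.
4. Calculate b × 2^(n* − m), rescale to each sample's original total, and round. Uninduced counts stay raw.
5. Redraw the plot and fit ~ condition * exposure in DESeq2. With a slope near one, use induced/uninduced as exposure, which avoids a second correction. Otherwise, use generations of induction (zero without inducer), centered and scaled.
6. Test interactions at lfcThreshold=1 and alpha=0.05. The threshold's units follow the exposure coding.

Before accepting any gene whose significance rests on this adjustment, confirm it with an individual mutant or a generation-matched screen.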